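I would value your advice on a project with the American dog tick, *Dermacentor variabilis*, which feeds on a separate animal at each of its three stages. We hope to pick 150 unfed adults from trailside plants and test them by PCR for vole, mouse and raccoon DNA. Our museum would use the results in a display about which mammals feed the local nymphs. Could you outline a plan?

The customary reading takes each detected mammal as the nymphal host, overlooking the earlier larval meal. Some laboratory-reared, membrane-fed *Ixodes ricinus* adults test positive for their larval host, and if dog ticks share this trait, your display could mislead. Because labs report mixed results, first assay adult dog ticks reared on a different known host at each stage, with controls never fed on the larval host species. Call your mammals nymphal hosts only if many test ticks reveal the second host and none the first. Failing that, caption them "larval or nymphal meal, stage unresolved."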